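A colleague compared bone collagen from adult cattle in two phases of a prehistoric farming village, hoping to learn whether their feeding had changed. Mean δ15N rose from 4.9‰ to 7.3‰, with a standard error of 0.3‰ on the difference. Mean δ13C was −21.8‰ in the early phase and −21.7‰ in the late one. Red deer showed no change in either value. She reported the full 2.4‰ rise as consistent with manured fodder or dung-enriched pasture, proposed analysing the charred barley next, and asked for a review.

Her interpretation is sound. A nitrogen rise needs adjusting for wild C4 forage when one group ate more C4 plants than the other. Such herbs can naturally exceed their C3 neighbours in δ15N, by around 2.3‰ in semi-arid northern China and about 1–5‰ according to species. That pattern is not found consistently elsewhere, so anyone relying on it should check local plants or wild herbivores. Where it applies, one multiplies the offset by the change in C4 fraction and subtracts the product before discussing manure.

These cattle, however, have practically identical carbon values in both phases, and those values indicate an essentially pure C3 diet. The change in C4 fraction is effectively zero, so there is nothing to subtract, whatever the offset might be.

The direct comparison is therefore the right one. The rise is eight times its standard error, and the steady deer values argue against a shift across the whole landscape. She should report the 2.4‰ as written and go on to the barley, which will help distinguish manured crops from enriched pasture.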